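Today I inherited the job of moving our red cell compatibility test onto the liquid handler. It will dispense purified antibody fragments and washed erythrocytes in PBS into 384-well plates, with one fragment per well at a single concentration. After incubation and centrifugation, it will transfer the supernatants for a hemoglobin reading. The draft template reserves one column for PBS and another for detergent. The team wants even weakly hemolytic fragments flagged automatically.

I notice that every sample well contains protein, whereas my zero column has none. Bare PBS can let washed cells lyse, and protein can suppress that background, so a mildly damaging fragment could tie with PBS and pass.

I'll add a column of BSA in the same buffer at matching molarity, plus a mass match for much smaller fragments. The script will score absorbances as 100 × (fragment − BSA) / (detergent − BSA). I can't predict the protection in these plates, so I'll keep PBS as a separate readout to measure it.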